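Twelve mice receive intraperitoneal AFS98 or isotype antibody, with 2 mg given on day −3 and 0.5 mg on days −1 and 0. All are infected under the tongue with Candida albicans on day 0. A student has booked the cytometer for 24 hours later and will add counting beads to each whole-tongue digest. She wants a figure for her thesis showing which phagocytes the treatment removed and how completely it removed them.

The usual calculation treats the fall in CD64⁺ cells as macrophage loss. However, tongue Langerin⁺ cells are CD64-high despite being Zbtb46-expressing dendritic cells, so that calculation mixes lineages.

Write the live CD45⁺CD11c⁺MHCII⁺ count as T = L + R + M, where L represents Langerin⁺ dendritic cells, R represents Langerin⁻ residents and M represents recruited monocyte-derived cells. A change in T cannot identify which term moved, so each needs measuring.

Recovering L requires releasing intraepithelial cells. Digest trimmed, minced tongue with 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I for 45 minutes at 37°C, omitting any gradient. Divide cells by Langerin and CD11b, and identify M using Ly6C and CCR2.

For each subset, N = cell events × beads added ÷ bead events. Infection itself shifts these counts, so the remaining fraction is S = N(infected, AFS98) ÷ N(infected, isotype).

Expect S to be small for L and near one for R + M, despite macrophage depletion in other organs. Evidence is limited and partial resident loss remains possible, so add uninfected groups with and without antibody.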